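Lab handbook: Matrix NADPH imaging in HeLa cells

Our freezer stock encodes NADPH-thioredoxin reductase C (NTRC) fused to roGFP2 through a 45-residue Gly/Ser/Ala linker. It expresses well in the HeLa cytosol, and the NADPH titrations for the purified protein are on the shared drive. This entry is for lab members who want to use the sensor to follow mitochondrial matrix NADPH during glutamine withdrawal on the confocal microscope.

Most people would first paste a presequence onto the stock construct and change nothing else. Expect that protein to glow in the cytosol. Its long linker is harmless to sensing but can prevent accumulation in mitochondria.

1. **Shorten the linker to 30 residues.** Assemble the human cytochrome c oxidase subunit 8 presequence, NTRC with both catalytic domains, the shortened Gly/Ser/Ala linker and roGFP2, in that order. This is the decisive change, because it permits targeting and leaves the NADPH response essentially intact. The ordinary presequence is sufficient.

2. **Order the 45-residue version with the same presequence.** The pair shows whether the linker matters in our cells. Stronger presequences and other linker compositions are untested, so never order them in place of step 1.

3. **Image both with a mitochondrial marker.** Diffuse signal points to failed targeting. Missing signal is ambiguous, since poor expression or degradation could explain it. Use protease protection when you need proof of a matrix location, because overlap alone cannot provide it.

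4. **Confirm that the localized variant senses NADPH.** Assay the purified dimer, as the monomer is unresponsive, and perturb NADPH supply in cells.

5. **Make a matching inactive control.** Keep the chosen linker and replace all four NTRC active-site cysteines with serines. This control still responds to dithiothreitol and peroxide through roGFP2, which is why those reagents cannot validate sensing.

6. **Calibrate in mitochondria.** Record the 405/488 nm excitation ratio at full reduction and full oxidation to define its range.

7. **Image untreated dishes on the same schedule.** Nutrient-poor buffer can cause oxidative drift that resembles a withdrawal effect.

Thirty residues is a starting point with only qualitative support from this sensor. The mechanism is unknown, and sequence effects have not been excluded. For other fusions, compare two or three lengths, since excessive shortening could hinder domain contact. Our cytosolic stock needs no change.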